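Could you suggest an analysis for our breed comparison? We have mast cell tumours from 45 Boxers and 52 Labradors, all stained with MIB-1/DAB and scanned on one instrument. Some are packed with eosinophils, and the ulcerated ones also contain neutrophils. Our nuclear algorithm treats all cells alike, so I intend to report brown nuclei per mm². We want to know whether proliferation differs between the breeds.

Keep area as your denominator, but put only strongly stained nuclei in the numerator. Eosinophils and neutrophils frequently turn pale brown without proliferating. Your proposed density would include them, so a breed difference in inflammation could pass for a difference in growth.

1. Annotate whole tumours, omitting ulceration, adnexa, large vessels and lymphoid aggregates.
2. Bin nuclei by mean central DAB. On a 0–255 scale where lower is darker, try below 70 for strong, 70–120 for moderate, 120–170 for weak and above 170 for negative.
3. Open your most eosinophil-rich sections and move the strong limit until it rejects granulocytes while accepting convincingly labelled mast cells. This step matters most. Should the granulocytes prove unstained, they only dilute percentages and the restriction gains you less.
4. Compare breeds on strong nuclei per mm², retaining percent positive and every bin because some dividing tumour cells are pale.
5. Verify overlays against hand counts. Mark scores as unreliable where inflammatory cells exceed 10% of tumour cells, and see whether your conclusion survives their removal.

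This appears to lessen the bias, although proving that the dark nuclei belong to tumour cells takes double labelling with KIT.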